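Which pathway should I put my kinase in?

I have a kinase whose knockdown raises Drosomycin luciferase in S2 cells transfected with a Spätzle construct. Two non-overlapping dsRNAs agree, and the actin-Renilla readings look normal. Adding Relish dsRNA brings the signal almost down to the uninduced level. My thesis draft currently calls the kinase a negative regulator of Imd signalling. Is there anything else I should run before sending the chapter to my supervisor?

Yes, repeat the double knockdown with MyD88 and, separately, with Imd. Your present result fits a Toll regulator perfectly well. In S2 cells, Spätzle needs both Dorsal and Relish to induce this reporter, although the upstream Imd components tested are unnecessary. Removing Relish can flatten the signal whichever pathway your kinase regulates, so it is no good as a negative control for Toll.

I would work in this order.

1. Establish how your cells behave, since not every lab sees the same thing. MyD88, Dorsal and Relish dsRNAs should each eliminate most induction. Dif, PGRP-LC, Imd, Tab2 and Kenny dsRNAs should mostly leave it alone. Add each together with the reporter, normaliser and Spätzle plasmids, and lyse after about 48 hours.
2. Include GFP dsRNA with and without Spätzle. Divide reporter by Renilla to get R, then express each well as 100 × R(knockdown) / R(induced GFP). The well without Spätzle represents total loss of induction.
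3. Validate the Imd-side reagents on an Attacin A reporter with a four-hour exposure to heat-killed E. coli. If they work there and spare your Spätzle response, your Relish result is unlikely to reflect upstream Imd signalling. If both responses fall, find out whether something is stimulating Imd unintentionally.
4. Run the decisive comparison of kinase plus GFP, kinase plus MyD88 and kinase plus Imd, keeping total dsRNA equal. If only MyD88 suppresses the increase, write that it is MyD88-dependent. Avoid writing "upstream of MyD88", because an inhibitor further down may be holding back basal signal from that adaptor.
5. Follow up in flies, both infected and uninfected, with several target genes. One knockdown can raise one antimicrobial peptide transcript and lower another.

In the chapter, present Dorsal and Relish cooperation as a possible explanation only. Restrict the claim to this promoter and stimulus in S2 cells, since Dif carries most Toll signalling in adults.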